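What else is your measurement measuring? Ask people whether a brief tone slides up or down, and their replies depend partly on whether it is high or low. High tones attract the answer "up", even when they are falling steeply.

Or judge how long yeast cells wait before committing to division by how much they enlarge meanwhile. Sluggish growers enlarge less, and seem to hurry when they are keeping normal time. Both measures let a second characteristic masquerade as the first.

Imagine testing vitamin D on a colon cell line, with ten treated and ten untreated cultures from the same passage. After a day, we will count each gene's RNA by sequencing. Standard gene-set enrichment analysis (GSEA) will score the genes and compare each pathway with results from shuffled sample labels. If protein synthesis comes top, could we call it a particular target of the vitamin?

Again a score is standing in for the real question, and whatever else raises it can pick the winner. Abundance is to this score what height is to the tone, or growth rate to the yeast. Genes are rated by change relative to noise, and when cultures are nearly identical, the most heavily counted have the least relative noise. Protein synthesis uses many abundant RNAs. A few that change can outscore anything in the shuffled data, making the pathway seem targeted when it has no more responders than others.

With very similar replicates, then, label-shuffling GSEA can report false enrichment even in a large experiment. Before believing it, estimate the variation between replicates, called dispersion, and plot gene scores against read count. If they spread ever wider, prefer preranked GSEA in its unweighted form, which uses only the genes' order and compares pathways with random sets. Then cross-check with a test such as camera, which allows for genes varying together.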